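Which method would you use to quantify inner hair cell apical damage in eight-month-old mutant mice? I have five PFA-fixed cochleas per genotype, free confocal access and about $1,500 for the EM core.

I'd quantify by confocal on phalloidin-stained whole mounts and use the EM money for a small SEM confirmation. Confocal suits PFA-fixed tissue, avoids drying shrinkage and shows the cuticular plate beneath the surface.

Decalcify in 120 mM EDTA, pH 7.4, for two to three days at room temperature, then dissect the turns and remove the tectorial membrane. Before adding detergent, reserve a matched piece from three cochleas per genotype for SEM. Block the rest in 5% serum with 0.3% Triton, stain overnight for myosin VIIa at about 1:200, and add phalloidin at about 1:200 with the secondary. ZO-1 helps if borders are unclear. Mount with a spacer so you don't flatten any bulges, and practice on a spare old ear first.

Image matched positions, such as 8, 16 and 32 kHz, with a 63x oil objective, pixels of about 80 nm and 0.2 to 0.3 µm steps. Measure 20 to 30 consecutive inner hair cells at each, blind to genotype. Make apical area the primary outcome, and also score cuticular plate holes, fused bundles and missing cells. Work from the stacks, since projections hide holes and distort tilted cells. Your n is the number of mice, so use animal means or a mixed model, and expect to detect only large effects. Controls should match in age and background, because wild types can change by eight months too. On FVB/NJ, normal plates can enlarge and grow a small knob by about four months, mimicking damage by SEM. If your controls show this, rely more on holes and bundles than on area.

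Postfix the reserved pieces in 2.5% glutaraldehyde and then 1% osmium, critical point dry and coat. Your budget will probably cover six specimens and several hours of imaging, but get a quote.

SEM becomes the better primary method if the damage is mainly small membrane blebs or subtle stereocilia fusion, although PFA fixation can itself cause blebs. If the question is what lies inside the cuticular plate, or both genotypes bulge, spend the money on TEM of one or two ears per genotype instead. A normal older plate should stay dense and homogeneous.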